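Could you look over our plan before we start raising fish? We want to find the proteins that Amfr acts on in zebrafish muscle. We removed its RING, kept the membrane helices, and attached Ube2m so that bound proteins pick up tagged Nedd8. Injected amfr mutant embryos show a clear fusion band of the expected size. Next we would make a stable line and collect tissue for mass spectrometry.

Measure transfer before committing to a line. A fusion retaining the membrane helices can be expressed but barely active, while short cytosolic pieces can tag even membrane-anchored substrates. Make CUE-only and CUE-through-G2BR fusions, and inject them in parallel with your current construct, each with tagged Nedd8. Using unfused Amfr as the baseline, blot for total conjugates and for modification of a benchmark such as Faf2. Raise fish only with constructs that pass both tests. The ranking is unproven in zebrafish, so let your embryos settle it.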